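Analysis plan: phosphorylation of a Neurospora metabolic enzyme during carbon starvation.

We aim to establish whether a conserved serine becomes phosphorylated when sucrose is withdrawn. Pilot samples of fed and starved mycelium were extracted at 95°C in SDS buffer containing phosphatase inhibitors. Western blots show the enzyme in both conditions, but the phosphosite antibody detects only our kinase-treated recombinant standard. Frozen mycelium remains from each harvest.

We will test extraction before scoring these samples as negative. Hot SDS can eliminate a phospho-signal while sparing total protein, despite inhibitors. Our standard bypassed extraction, and enrichment from the pilot extracts could inherit the loss.

Each harvest will be divided. One portion will be extracted as before, and the other broken with glass beads in cold Triton buffer containing 50 mM NaF, 5 mM EDTA, and protease inhibitors. After adding SDS loading buffer, we will leave half the bead extract unheated and heat half at 95°C for five minutes. We will run 50 µg of all three preparations together and compare phospho-to-total ratios as relative measures.

A band confined to bead extracts will mean that the pilot negative depended on preparation, provided phosphatase and site-mutant controls confirm specificity. We will omit heating if it removes that band. If all lanes are blank, we will check recovery of standard added before lysis, then consider enrichment.

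Evidence for this loss comes from one yeast site, so we will retain hot SDS if it performs equally well or better.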